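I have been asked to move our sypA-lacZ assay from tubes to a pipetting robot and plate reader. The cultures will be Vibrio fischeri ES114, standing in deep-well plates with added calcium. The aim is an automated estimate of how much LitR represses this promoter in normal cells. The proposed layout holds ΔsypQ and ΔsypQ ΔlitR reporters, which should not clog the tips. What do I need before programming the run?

Each number will come from an aliquot that the robot draws, reads for turbidity, lyses and assays. Removing sypQ makes those steps easier, but it also changes the answer. In static ES114 with calcium, the litR knockout reads about twice its control without sypQ and scarcely above its control with it. Automation gives me no reason to expect that difference to vanish.

I therefore need wild type and the litR single mutant on every plate too. I will calculate mutant over control for each background across independent cultures. I cannot simply trust the intact ratio, because that pair brings the stickiness back.

Even close agreement only counts if films and clumps were sampled, since ΔsypQ cells can form a film as well.

For a disagreement, I will report both ratios and try an unproven fix: collect whole wells, wall growth included, bead-beat them, confirm lysis and divide activity by total protein. If the gap closes, I use that whole-well value. If it remains after those checks, I use the intact one. The layout gets four strains.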